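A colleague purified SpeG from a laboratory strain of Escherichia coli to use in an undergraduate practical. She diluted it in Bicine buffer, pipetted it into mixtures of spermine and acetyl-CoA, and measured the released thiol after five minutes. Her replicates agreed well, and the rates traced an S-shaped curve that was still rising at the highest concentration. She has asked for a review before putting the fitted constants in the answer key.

Repeat the assay before writing the key. SpeG binds polyamine at an allosteric site, which may prime it, and this sample entered the reaction without any. Such handling can produce sigmoidal spermine curves and efficiencies around a thousand times too low. Include spermine throughout dilution, let the enzyme stand at each test concentration until longer waits no longer change the rate, and initiate with acetyl-CoA. Include carryover when calculating concentrations. The benefit is not established for every homolog, so test the original order alongside, with everything else matched.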